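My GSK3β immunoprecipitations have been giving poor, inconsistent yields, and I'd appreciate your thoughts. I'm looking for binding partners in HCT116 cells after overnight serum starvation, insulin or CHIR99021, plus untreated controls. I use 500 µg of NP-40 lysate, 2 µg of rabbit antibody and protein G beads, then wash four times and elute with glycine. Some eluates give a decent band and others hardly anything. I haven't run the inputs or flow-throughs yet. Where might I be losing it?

My first suspect is the glycine elution, which is often incomplete and variable. Boil the eluted beads in sample buffer, if you still have them, and blot that beside the eluate and equal fractions of input and flow-through (about 20 µg each). One untreated lysate split into three IPs will also show whether handling alone explains the scatter.

If GSK3β remains on the beads, elute twice with 50 µl of 0.1 M glycine at pH 2.5, mixing for five minutes each time, and neutralise with a tenth volume of 1 M Tris at pH 8.5. For blots, simply elute in SDS sample buffer. For mass spectrometry, on-bead digestion avoids the problem.

If it remains in the flow-through, capture is poor. Check that the antibody is validated for IP, try 2 to 5 µg overnight at 4 °C, then add 25 µl of well-resuspended beads for two hours. Should the weak samples track with treatment, check the epitope, because insulin increases Ser9 phosphorylation, which could affect an N-terminal antibody. A C-terminal antibody gets around that.

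If it leaves the lysate but appears in neither eluate nor beads, you are probably losing it during washing. Variable IgG heavy chain recovery points to aspirated beads, which magnetic beads help prevent. Otherwise, use three quick, cold washes with 150 mM NaCl and 0.1% NP-40.

If the inputs themselves vary, standardise confluence and lysis, and use fresh lysate with protease and phosphatase inhibitors. If only the CHIR inputs are low despite equal loading, the drug may be responsible, since long exposures can lower total GSK3β in some cells. In that case, try a shorter treatment or compare partners relative to the GSK3β recovered.

GSK3β runs at about 46 kDa, just below the heavy chain, so some of your decent bands could be IgG. Detect with a mouse antibody or a conformation-specific secondary, and include a rabbit IgG control. Once recovery is steady, scale to 1 to 2 mg for partner discovery and use Axin1 as a positive control. If two antibodies fail, move to tagged GSK3β expressed near endogenous levels.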